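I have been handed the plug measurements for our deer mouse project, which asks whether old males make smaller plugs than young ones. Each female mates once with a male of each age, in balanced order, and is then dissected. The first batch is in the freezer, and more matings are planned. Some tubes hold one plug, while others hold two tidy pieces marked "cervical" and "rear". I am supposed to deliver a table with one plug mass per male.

Two pieces arise when material left after successive ejaculations comes apart, and it need not come apart where one ejaculate meets the other. In bank voles, the second male's material can join what remains of the first plug at the cervix, while the rest of his plug separates behind it. Assigning by position then takes mass from him and gives it to his rival. The evidence is thin, and I don't know how often deer mice do this, but my balance cannot rule it out.

I will record every piece's position and mass, plus the total. For suspected mixtures, including these two-piece plugs, I will enter both males' masses as missing, omit them from the age comparison and report their number. They can still contribute to retention analyses, flagged as unconfirmed when scored by appearance.

My table should come from separate single matings, after each male has rested for at least a week. Seminal vesicle mass could substitute, but only once I have checked that it predicts single-male plug mass in our mice.

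Intact plugs may also be fused, so confirming origin in the next batch needs a label. For at least 40 days, I will feed one male of each pair a diet with half its lysine carbon-13 labelled, and give his rival a matched unlabelled diet. I will sample both ends of intact plugs and both halves of every separate piece, digest with trypsin and run mass spectrometry.

I need an abundant plug peptide with one lysine that appears in every sample. From its heavy and light peak areas, the labelled male's share is H / [r(H + L)], where r is the heavy fraction in his own protein. Single matings should confirm that r is about 0.5, and other plug peptides should give similar shares. I won't multiply a local share by total mass, because composition can vary along the plug.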